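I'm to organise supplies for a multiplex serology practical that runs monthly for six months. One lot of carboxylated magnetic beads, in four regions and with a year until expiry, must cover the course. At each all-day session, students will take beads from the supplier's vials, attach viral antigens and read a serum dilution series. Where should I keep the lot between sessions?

One stock serving for months makes me pause, because anything reactive in a stored mixture has all that time to turn into something else. Antigen-coupled beads can give rising or falling signals after weeks at 4°C, especially with biotinylated antigens, probably because the protein changes. Such batches belong at −80°C in single-use aliquots from the day they are made.

That problem requires protein on the bead during storage, though, and my stock has none. The students attach it on the day they use it, so only bare beads wait between sessions. I'll keep the vials refrigerated and dark, as the manufacturer directs, and resuspend them well before each class.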